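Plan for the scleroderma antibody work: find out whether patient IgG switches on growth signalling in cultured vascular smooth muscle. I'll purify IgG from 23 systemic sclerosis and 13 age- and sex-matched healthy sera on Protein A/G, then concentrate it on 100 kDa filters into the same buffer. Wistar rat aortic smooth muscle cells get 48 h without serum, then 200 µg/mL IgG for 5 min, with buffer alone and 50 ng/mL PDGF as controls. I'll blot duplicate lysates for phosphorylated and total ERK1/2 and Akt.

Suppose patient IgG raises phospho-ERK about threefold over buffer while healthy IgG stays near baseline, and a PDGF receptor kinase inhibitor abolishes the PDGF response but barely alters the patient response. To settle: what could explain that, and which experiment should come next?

Let's begin with the inhibitor. It silences a strong PDGF stimulus, so antibodies acting mainly through that receptor's kinase should have been silenced too. We need another route to ERK within five minutes. Angiotensin AT1 and endothelin ETA receptors are plausible, as is the EGF receptor, which either can transactivate.

Could something accompanying the IgG be responsible? Shared buffer is an unlikely cause because healthy IgG stays quiet. Free growth factors should mostly disappear during affinity capture and filtration, although material bound to patient antibodies could survive. Immune complexes deserve more attention, since both steps retain them and patient sera may contain more. They could signal through their antigen cargo or Fc regions without the antibodies recognising a receptor. That would change the mechanism while leaving the patient-specific activity real.

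Our likeliest reading is that patient IgG activates ERK largely independently of PDGF receptor kinase activity, although we have not yet shown proliferation. Next we should repeat the five-minute assay on responsive samples with an EGF receptor inhibitor such as AG1478, losartan for AT1 and BQ-123 for ETA, each tested alone and against its own agonist. Alongside, we should compare monomeric IgG, F(ab′)₂ fragments and the IgG-depleted preparation. Activity that persists in the first two and disappears on depletion would support antigen-specific stimulation. Blockade by both an antagonist and AG1478 would suggest transactivation, while blockade by AG1478 alone would implicate the EGF receptor without proving that the antibodies bind it.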